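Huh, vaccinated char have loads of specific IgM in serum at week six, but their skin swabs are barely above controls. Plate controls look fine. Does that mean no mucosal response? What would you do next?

No, it only means you haven't detected one in those swabs. My best bet is too little antibody in the eluate, since mucus holds far less IgM than serum and swabbing dilutes it further. The swab itself can also hold IgM back, particularly cotton or gauze. Good plate controls won't reveal either problem.

I'd first measure total IgM and protein in a few eluates from each group, and rerun the specific ELISA neat, 1:2 and 1:4, with samples incubated overnight at 4°C. Spike some positive serum into control mucus and into buffer alongside. If total IgM is scarce, collection or storage is the likely limit. If the spike reads low in mucus, you have interference or degradation, so try clearing the samples harder and adding protease inhibitors. To check the swab, split spiked, scraped mucus and process it with and without one, at the same final dilution. If all three look good, the weak skin IgM response is probably real.

That would be unsurprising if you vaccinated by injection, which often gives strong serum titres and little in the skin. You could also be missing IgT, the specialised mucosal antibody of salmonids, which an IgM reagent won't detect. Anti-trout IgT may work, but needs validating in char. Otherwise, try qPCR for secreted IgT and IgM in skin and gill, bearing in mind that transcripts don't show antigen specificity. Timing is the other possibility, especially in cold water, so add samples at weeks eight to twelve if you can.

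For that collection, put each anaesthetised fish in a plastic bag with 1 to 2 mL of cold PBS containing protease inhibitors and massage gently for about a minute. Spin at around 10,000 g for ten minutes at 4°C and freeze aliquots at −80°C. For undiluted mucus, try medical wipes spun in a filter tube. They can preserve IgM yet lose other proteins, so run the same split check for your brand and each target in char. Collect mucus before bleeding, because even a trace of blood from these fish could give a false positive, and express specific signal relative to total IgM.

If it remains flat, culture skin explants for several days and test the medium for locally produced antibody. For now, I'd report a strong systemic response with little specific IgM detected in skin swabs.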